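A colloid chemist would naturally assume that the dose of long polymer needed to clump coated beads can be scaled to short chains by hard-sphere theory. Short chains actually need far more than predicted, possibly because they penetrate the coating, and an entire trial series can stay dispersed.

A cell biologist might likewise date DNA replication from the rise of a geminin reporter, as works in cycling cells. After starvation, detectable synthesis lags by about an hour, possibly through replication stress. In both fields, a threshold learned on one class is declared crossed too soon in another.

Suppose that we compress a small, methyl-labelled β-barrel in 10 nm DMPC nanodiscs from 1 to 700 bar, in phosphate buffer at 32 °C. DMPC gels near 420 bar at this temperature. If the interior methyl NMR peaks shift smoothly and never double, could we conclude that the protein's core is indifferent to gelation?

The crossing here is inferred from another material, and an imported threshold describes its source. Pure DMPC corresponds to the long chains or cycling cells, and the loaded disc to the case that lags. Those analogies cannot supply the lag, but for this system it is known to leave the lipid mostly fluid at 700 bar. We would be declaring indifference to something that the protein had scarcely experienced.

A single barrel postpones gelation by 600–650 bar, much as 10 °C of warming would, and its two nearest lipid shells probably stay disordered even afterwards. The midpoint is therefore near 1050 bar. Repeat at 25 °C, where it falls to about 600, and continue in 100 bar steps to 2000 bar or more, in a cell rated for it. Locate the sigmoidal drop in acyl-chain proton intensity, and look for second methyl peaks growing in gradually beyond its midpoint.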